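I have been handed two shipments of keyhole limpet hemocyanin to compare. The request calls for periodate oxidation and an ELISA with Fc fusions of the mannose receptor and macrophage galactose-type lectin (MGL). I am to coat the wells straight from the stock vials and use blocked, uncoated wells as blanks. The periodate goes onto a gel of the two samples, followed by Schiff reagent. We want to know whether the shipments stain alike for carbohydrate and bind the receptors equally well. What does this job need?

Seeing periodate, hemocyanin and MGL in one request makes me stop for a moment. When this hemocyanin is oxidized and coated on a plate, its MGL binding rises while its mannose receptor binding falls. Anyone who calls those wells a sugar-free control will misread them, because they hold a chemically modified ligand.

For that to matter, though, a receptor has to meet oxidized protein. Where does my periodate go? It goes onto the gel, after electrophoresis, and nothing from that gel returns to the plate. The wells receive untreated stock. In the gel, turning sugar diols into aldehydes is exactly what I want, since aldehydes are what Schiff reagent detects.

So this is an ordinary comparison of two native preparations, with an ordinary carbohydrate stain beside it. I will load equal amounts on the gel and stain it as requested. Then I will coat both shipments at the same concentration, probe with each receptor, subtract the blanks and compare the signals directly.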